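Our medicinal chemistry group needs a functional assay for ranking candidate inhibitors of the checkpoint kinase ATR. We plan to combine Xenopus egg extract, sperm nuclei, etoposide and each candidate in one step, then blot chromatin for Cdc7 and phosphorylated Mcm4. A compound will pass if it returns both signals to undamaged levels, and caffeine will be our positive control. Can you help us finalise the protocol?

That rule could reject good inhibitors. Etoposide given alongside sperm locks topoisomerase II onto decondensing chromatin, leaving small nuclei with a Cdc7 deficit that checkpoint inhibition cannot repair.

Allow about 30 minutes for nuclei to assemble, confirm this microscopically, and then add etoposide. Score a direct checkpoint marker, such as Chk1 phosphorylation. Mcm4 will probably stay phosphorylated, since its decline appears to require both checkpoint-driven phosphatase action and loss of the normal Cdc7 surplus.

Reports from different laboratories disagree, so test both schedules with caffeine before ranking compounds.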